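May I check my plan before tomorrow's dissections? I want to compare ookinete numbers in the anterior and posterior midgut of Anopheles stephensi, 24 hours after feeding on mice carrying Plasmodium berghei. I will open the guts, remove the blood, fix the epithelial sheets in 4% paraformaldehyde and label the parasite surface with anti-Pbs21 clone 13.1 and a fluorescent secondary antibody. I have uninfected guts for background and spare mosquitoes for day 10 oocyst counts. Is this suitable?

Yes, go ahead. Fixed sheets can look falsely empty when Plasmodium falciparum ookinetes are stained with the anti-Pfs25 clone 32F71, which apparently loses binding after paraformaldehyde. You are using 13.1 against Pbs21 in Plasmodium berghei, a routine stain for aldehyde-fixed midguts, so that concern does not apply. Fix, block, stain and mount as usual, keeping track of the anterior end. Set background with the uninfected guts, focus through the whole epithelium, and compare ookinetes per unit area between the two regions within each gut.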